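A fluorescent reporter for the protein αSMA is meant to separate activated heart fibroblasts from resting ones. Early after a heart attack in mice, it leaves most activated cells dark, probably because it lags behind the protein. The "negative" fraction is therefore full of positives.

In cultures given three or more plasmids together, one marker is meant to identify cells expressing them all. Many marked cells lack detectable expression of the others, for unknown reasons. Both methods take for granted that two signals coincide in each cell.

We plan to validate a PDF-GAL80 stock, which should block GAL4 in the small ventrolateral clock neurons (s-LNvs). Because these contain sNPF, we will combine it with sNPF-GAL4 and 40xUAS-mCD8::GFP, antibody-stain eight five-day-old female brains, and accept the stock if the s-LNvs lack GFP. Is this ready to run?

The test presumes a starting coverage that nobody has measured. Wherever a tool misses cells, their blankness can be mistaken for a biological result.

| Part | Heart | Culture | Fly |
|---|---|---|---|
| Known feature | αSMA protein | One marker | sNPF peptide |
| Assumed companion | Reporter | Other plasmids | GFP |
| Misreading | Dark means resting | Marked means complete | Dark means repressed |

A useless repressor could therefore pass. The match is one of logic, and harvesting later, which helps in the heart, is not a known remedy here.

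The plan is not ready. Even without GAL80, this sNPF-GAL4 line labels about zero of the four s-LNvs per hemisphere in females, and under 0.5 in males. The two sNPF-containing dorsolateral neurons fare about as badly. These figures come from few flies, but leave almost no signal to repress. Test the stock against PDF-GAL4 instead. Process siblings with and without GAL80 together, identify s-LNvs by PDF antibody, and score GFP in each. Accept the stock only if labelling is reliable without it and disappears with it.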